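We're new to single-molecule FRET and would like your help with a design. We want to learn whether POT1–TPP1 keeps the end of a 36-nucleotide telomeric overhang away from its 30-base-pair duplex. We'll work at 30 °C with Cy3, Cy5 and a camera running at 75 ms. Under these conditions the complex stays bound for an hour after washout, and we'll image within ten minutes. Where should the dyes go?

People generally fear that protein leaving the DNA will masquerade as motion, but your complex lasts far longer than your imaging.

Think instead about the size of the target compared with the reach of the probe. A reporter that responds strongly only nearby covers one patch of a long object, and encounters outside that patch are faint or invisible. Your duplex is about 10 nm long, while transfer between these dyes is already down to half at around 5.4 nm. With Cy5 only at the junction, the overhang's end could approach the duplex elsewhere and seem to keep its distance. Tight binding wouldn't prevent that movement.

Don't accept a constantly low junction signal as proof that there is no loop. Put Cy3 on the 3′ end, and make three versions, with Cy5 at the junction, some four base pairs in, and some eight in. Each step moves the dye along and around the helix, which can greatly change the excursions you see. The best site has to be found by trial. Measure every version bare and bound, examine hundreds of separate traces, and see which reproducibly reaches the highest FRET. That roughly marks the closest approach.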